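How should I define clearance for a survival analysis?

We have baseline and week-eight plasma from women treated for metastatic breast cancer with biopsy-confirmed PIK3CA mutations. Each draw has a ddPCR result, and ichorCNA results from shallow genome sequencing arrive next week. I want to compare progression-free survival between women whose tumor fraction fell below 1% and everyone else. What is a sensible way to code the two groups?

Best answer: Most people would start by putting every ddPCR-negative woman in the "below 1%" group. That could include women with plenty of circulating tumor DNA, because one mutation can go undetected while the genome-wide signal stays strong.

Cutting ichorCNA at 1% is also unsafe. Some datasets bottom out around 5%, despite 6× depth and low-purity initialization, leaving your cleared group nearly empty. Many others reach zero, even for plasma with detectable variants.

So find out where yours bottoms out before looking at outcomes. Run healthy donors who are not in your reference panel, together with patient draws independently known to have little tumor. The patients matter most, as they may score several points above donors.

Then code three categories: clearly above that background, mutation detected without a clear genome-wide signal, and neither. A ddPCR-negative draw far above background provisionally belongs in the first. See whether its gains and losses match the biopsy and baseline plasma. Call the third category "no signal detected," since these data cannot guarantee a fraction under 1%.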